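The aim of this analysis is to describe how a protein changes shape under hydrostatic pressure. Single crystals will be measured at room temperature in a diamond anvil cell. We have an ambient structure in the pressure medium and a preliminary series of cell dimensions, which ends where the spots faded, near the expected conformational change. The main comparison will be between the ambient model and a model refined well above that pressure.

Compressing steadily and equilibrating at the target is the natural first choice, but it may leave mixed conformers that destroy lattice order. We will therefore wait before the transition. A fresh crystal will spend 12–16 hours at about two-thirds of the pressure where diffraction failed, within the range where cell volume falls linearly. We will keep it even if its spots weaken, recheck the pressure, climb to the target and collect once readings settle. Because evidence for this schedule is limited, failure will prompt a longer hold or another holding pressure with a new crystal.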